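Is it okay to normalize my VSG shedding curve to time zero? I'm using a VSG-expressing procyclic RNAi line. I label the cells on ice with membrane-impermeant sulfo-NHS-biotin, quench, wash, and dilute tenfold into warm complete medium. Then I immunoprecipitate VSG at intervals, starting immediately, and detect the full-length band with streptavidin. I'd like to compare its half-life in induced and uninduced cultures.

Yes. Time zero becomes unreliable in some of these lines after metabolic labeling, because radioactive amino acids can keep entering protein for up to 30 minutes after dilution and hide early loss. That is when you would put cycloheximide in the chase.

Your tag was attached chemically, and the reagent was quenched and washed away, so newly translated VSG cannot acquire it. Go ahead without an inhibitor. Divide by the starting signal, fit F(t) = exp(−kt) if the decline is exponential, and report ln(2)/k as the half-life of surface VSG.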